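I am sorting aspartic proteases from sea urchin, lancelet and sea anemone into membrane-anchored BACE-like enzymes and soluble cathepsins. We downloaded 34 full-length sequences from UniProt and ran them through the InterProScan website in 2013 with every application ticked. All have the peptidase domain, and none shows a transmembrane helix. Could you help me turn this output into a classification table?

Around 2013, online InterProScan could silently omit transmembrane predictions for exact UniProt matches, reportedly because of licensing. All your sequences qualify, so enter them as "undetermined" for now. Ticking every application did not ensure that each ran.

Run TMHMM and SignalP directly on the original sequences, keeping your existing domain assignments. A C-terminal helix beyond the peptidase domain supports anchoring, whereas an N-terminal one may be a signal peptide. Write "predicted soluble" only where this new run finds no anchor in a complete sequence.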